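When E. coli makes a macrolide carrying the sugar desosamine, complete glycosylation can hide a large loss of output. Adding the sugar operon can cut molar polyketide output roughly 30-fold while leaving no detectable aglycone, the unglycosylated precursor. Deleting host pathways that use the same TDP-sugar precursor then raises titre more than tenfold. Taking complete conversion as a reason to work only on the polyketide synthase misses this gain.

Why output falls is unknown. Better sugar supply is a possible cause of the gain, although shortage alone does not explain why aglycone fails to accumulate. The deleted genes also help build surface glycans, so an untested alternative is that the macrolide inhibits its producer and escapes more easily through an altered cell envelope.

To make the macrolide narbomycin in E. coli K207-3, inactivate rmlC, wecD, wecE, vioA and vioB, even when conversion is complete. This works with the sugar operon on a plasmid or the chromosome, and brings molar output back to about a third of that without the operon. Do not try to relieve expression burden by lowering operon copy number instead, as that reduces titre.

For other systems, first grow the synthase strain with the sugar plasmid or an empty vector under the same selection. Compare total moles of glycoside plus aglycone, using separate standards and checking extraction recovery and cell density. A large shortfall with the sugar plasmid reveals lost output, but not its cause. In that case, test the deletions against the parent and keep them if absolute glycoside titre rises. Similar, substantial totals mean there is little loss to recover. If both strains barely produce, fix the synthase and repeat.

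The benefit is established for narbomycin in one E. coli lineage in shake flasks, and may differ with other sugars, hosts, synthases or bioreactors. If the synthase makes the wrong ring even without the sugar genes, repair it first, because that fault comes before glycosylation.

When output matches a productive aglycone-only strain, work on the synthase if conversion is complete, or on sugar supply and transfer if aglycone remains. When output falls far short, try the deletions first, however complete the conversion looks.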